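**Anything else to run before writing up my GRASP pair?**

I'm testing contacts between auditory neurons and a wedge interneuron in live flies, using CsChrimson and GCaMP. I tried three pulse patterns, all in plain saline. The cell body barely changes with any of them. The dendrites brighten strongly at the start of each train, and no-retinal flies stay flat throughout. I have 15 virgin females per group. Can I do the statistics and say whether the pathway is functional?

**Best answer:** Yes, go ahead. Extra work is needed when an anatomically supported target stays silent even at its dendrites, because inhibition may be hiding the input. That is when you would reimage in picrotoxin and CGP54626. Your dendrites already respond in plain saline, so there is no missing response to uncover, and the drugs would add spontaneous activity. Integrate dendritic ΔF/F, average trials within each fly, and compare against your no-retinal group with a Mann-Whitney test. A clear difference supports a functional pathway, although it doesn't establish a monosynaptic one.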